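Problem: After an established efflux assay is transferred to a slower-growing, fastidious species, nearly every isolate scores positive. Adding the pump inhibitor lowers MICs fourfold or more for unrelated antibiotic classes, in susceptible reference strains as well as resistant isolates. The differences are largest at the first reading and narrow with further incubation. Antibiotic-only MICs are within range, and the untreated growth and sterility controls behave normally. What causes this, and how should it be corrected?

Most likely the inhibitor itself is slowing growth. Lagging wells read as negative, so MICs seem to fall across drugs and strains, then recover as growth catches up. Untreated controls cannot reveal this.

A dose tolerated by one species can inhibit another. The customary 20 µg/mL reserpine inhibits Mycoplasma hyopneumoniae, for example, so start that species at 5 µg/mL, which can spare growth and still reveal efflux. Tolerance may differ with species, isolate and medium, so check yours:

1. Incubate your usual inoculum without antibiotic in a twofold inhibitor series, such as 0, 5, 10 and 20 µg/mL for reserpine, with matched solvent.
2. Choose the highest concentration that reaches the endpoint at the same time as the control. Count any delay as failure, and go lower if necessary.
3. Confirm by viable counts that growth curves with and without inhibitor overlap in susceptible and resistant strains.
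4. Repeat the MICs with inhibitor-only and solvent-only controls for every isolate, reading only when these have grown as well as the untreated control.

Treat the earlier positives as uninterpretable. At the new dose, susceptible reference strains should shift little, and a reproducible drop of fourfold or more supports efflux. If everything still shifts, suspect membrane permeabilisation and try another inhibitor. No shift does not exclude efflux, since a tolerated dose may not block every pump.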